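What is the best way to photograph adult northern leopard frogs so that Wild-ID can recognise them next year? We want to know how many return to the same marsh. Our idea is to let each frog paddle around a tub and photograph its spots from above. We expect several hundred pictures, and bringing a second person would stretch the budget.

Paddling changes leg posture, making markings harder to compare. Adult agile frogs, photographed indoors and matched by HotSpotter within a season, miss first place about a fifth of the time when swimming, but rarely when held underwater.

For your species, software and interval, my provisional favourite is a brief dip in clean water with a helper gently drawing the ankles back. Equally good ranks from dry holding would talk me out of it. Photograph a subset both ways in both years, with matching pose, shade and plain background, and compare ranks before funding a regular helper.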